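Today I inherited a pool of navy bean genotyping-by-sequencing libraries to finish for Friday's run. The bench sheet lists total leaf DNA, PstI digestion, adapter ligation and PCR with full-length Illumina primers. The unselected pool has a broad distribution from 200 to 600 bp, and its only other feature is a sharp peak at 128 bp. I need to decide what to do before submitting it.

I will gel-select about 200 to 500 bp as usual, treating the peak as amplified adapter dimer. Total bean DNA can give a misleading short product in PstI libraries, apparently when the primers partly anneal to mitochondrial DNA, but that product runs near 90 bp. My trace has nothing there, and 128 bp fits two joined adapters after PCR. I therefore have no reason to deplete organelle DNA or change the cycling. After cleanup, I will confirm that the dimer is gone, quantify the pool and submit it.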